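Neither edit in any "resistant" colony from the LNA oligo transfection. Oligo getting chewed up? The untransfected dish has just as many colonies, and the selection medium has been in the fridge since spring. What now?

Your selection has failed, most likely because the drug in that old medium has gone off. With just as many colonies on the untransfected dish, you were picking background, so this tells you nothing about oligo degradation. I wouldn't redesign it yet.

1. Make fresh selection medium from a new or properly stored drug stock, and check the dilution. From now on, add drug to only a week's worth at a time.

2. Plate untransfected cells sparsely in old medium, fresh medium and drug-free medium, with half and double the fresh dose alongside. Include known resistant cells if you have them. If the fresh medium kills and the old doesn't, you have your answer.

3. If cells survive the fresh drug mainly in crowded patches, the dose is too low or the density too high. Use the lowest dose that clears the dish in 7 to 10 days, seed at no more than about 20% confluence and feed every two to three days.

4. If distinct colonies still grow at higher doses, suspect resistant cells already in the stock. Thaw an earlier vial or subclone a sensitive population. This is especially likely with 6-thioguanine selection, where a passage through HAT, followed by recovery in HT, removes existing Hprt mutants.

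5. Once the control dies cleanly, repeat the transfection with the same oligo, allowing two to three days before selection, or about a week if resistance depends on losing Hprt. Include a mock transfection and, if available, an oligo known to work. Only pick colonies if the counts clearly exceed the mock.

If you still have the transfected dishes, split them into fresh selection now, alongside the control. Real edited cells may be hiding in the background, which could save you a transfection.

Should clean selection give no colonies, check delivery with a fluorescent oligo first, then LNA placement and the opposite strand, before worrying about stability.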